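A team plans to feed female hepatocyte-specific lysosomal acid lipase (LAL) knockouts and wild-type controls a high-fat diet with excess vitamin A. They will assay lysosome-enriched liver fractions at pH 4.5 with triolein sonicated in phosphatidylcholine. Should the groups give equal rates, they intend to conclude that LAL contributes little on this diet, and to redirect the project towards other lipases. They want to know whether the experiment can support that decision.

**Would equal rates justify dropping LAL?**

No. On this diet, these knockouts match wild type when phosphatidylcholine is the sole emulsifier. Even liver fractions with no LAL whatever look almost normal on that substrate, so equal totals cannot show that the enzyme is unimportant in the controls.

**Which measurement should guide the decision?**

They should compare genotypes on 300 µM triolein emulsified with 45 µM phosphatidylcholine and phosphatidylinositol combined, in a 3:1 molar ratio. The negatively charged lipid brings out LAL deficiency by favouring LAL over the remaining acid lipase activity. Lysosomal marker blots should accompany the rates, because knockout fractions can be less enriched.

**How could they still measure the other lipases?**

They can retain phosphatidylcholine alone, but LAL goes on contributing to wild-type hydrolysis there. Each fraction should be split between vehicle, the LAL inhibitor Lalistat 2 and the general lipase inhibitor orlistat, with each inhibitor at 20 µM. They should base any new project on the wild-type activity that resists Lalistat and is removed by orlistat.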